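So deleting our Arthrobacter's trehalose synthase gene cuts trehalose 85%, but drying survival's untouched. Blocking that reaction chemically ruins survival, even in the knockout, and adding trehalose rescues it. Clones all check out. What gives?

My best bet is that another enzyme supplies the trehalose needed for drying survival, and your inhibitor blocks it too. Since it works in the knockout, it must hit something besides the deleted enzyme, and the rescue points to another trehalose source. The remaining 15% may simply be enough, or a copy that adds little to the total may control survival. Search by protein similarity for a synthase paralogue and for the OtsAB and TreYZ pathways, which are common in Arthrobacter.

Alternatively, the knockout may replenish trehalose during drying, which measurements on growing cells would miss. The inhibitor could also cause unrelated damage that added trehalose offsets, since it protects cells from outside too.

To separate these, measure trehalose in both strains, with and without inhibitor, before and during drying. Use HPLC or a trehalase assay with a glucose blank, and avoid yeast extract, which contains trehalose. Include sucrose as a rescue control, and check viability before drying. A further fall in trehalose supports a second source, whereas unchanged levels leave either an off-target effect or a minor source.

Control by a minor copy does not hold everywhere, so check by deleting or knocking down each candidate in both wild type and your mutant, testing survival even if trehalose stays normal. If that reproduces the sensitivity, the inhibitor adds nothing while survival is still measurable, and complementation reverses it, you have your explanation.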